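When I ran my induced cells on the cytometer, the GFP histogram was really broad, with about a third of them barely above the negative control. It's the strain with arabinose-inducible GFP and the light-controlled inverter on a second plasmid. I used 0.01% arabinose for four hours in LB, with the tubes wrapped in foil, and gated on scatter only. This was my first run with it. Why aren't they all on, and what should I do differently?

The likeliest cause is that 0.01% arabinose is below saturation, where induction is often all or none. Arabinose induces its own transporters, so cells that take up a little switch fully on while others stay off.

1. Raise arabinose to 0.2%, adding it at an OD of about 0.2 to 0.4, with no glucose. Check the host too, because strains that eat arabinose, such as BL21 and MG1655, can deplete a low dose, whereas TOP10 and BW25113 cannot.
2. Rule out plasmid loss by starting from a fresh colony with both antibiotics and confirming that the origins are compatible. Ampicillin degrades quickly, so substitute carbenicillin if relevant.
3. Tighten the gating, since debris and dead cells overlap E. coli on scatter. Run filtered buffer alone and add a viability stain.

Next time, compare 0, 0.01, 0.05 and 0.2% arabinose at four hours, and plate the cultures with and without antibiotics. If the dim fraction shrinks with dose, you have your answer. Fewer colonies on antibiotics indicate plasmid loss. If the inverter is wired to affect GFP, include an illuminated tube, since darkness may be partly repressing it. Even if it isn't, try that tube should GFP stay dim at 0.2%. A light-activated λ cI inverter makes most cI in darkness, which can lower unconnected expression, though this is uncertain for arabinose promoters.

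Give the cells 30 to 60 minutes in aerated PBS before reading so that GFP matures. Should you need uniform intermediate expression, use a host with constitutive arabinose transport, such as BW27783.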